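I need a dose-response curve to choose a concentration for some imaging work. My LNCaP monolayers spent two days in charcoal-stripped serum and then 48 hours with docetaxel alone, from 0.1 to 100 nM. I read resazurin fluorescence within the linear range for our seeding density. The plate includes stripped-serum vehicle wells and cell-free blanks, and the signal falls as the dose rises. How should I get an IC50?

Most people would normalise the fluorescence to vehicle and fit a sigmoid, and that is the right approach here. Resazurin becomes misleading when treatment changes how much dye each cell reduces. Abiraterone acetate and enzalutamide appear to do that in androgen-deprived prostate monolayers, lifting the signal above vehicle without adding cells. Your only drug is docetaxel, a taxane, with which fluorescence and DNA fall together.

1. Subtract the cell-free blank from every reading.
2. Divide by the mean blank-corrected signal of the stripped-serum vehicle, so that the effect of stripping is not credited to the drug.
3. Fit a four-parameter logistic curve against log concentration, and check that your doses define both plateaus.
4. Report the midpoint as the relative IC50 at 48 hours, together with the lower plateau.
5. Repeat with independent cultures to estimate the uncertainty.

You can treat the falling signal as a reasonable proxy for fewer cells and choose your imaging dose from it. A claim that the cells died would need a dedicated death assay.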